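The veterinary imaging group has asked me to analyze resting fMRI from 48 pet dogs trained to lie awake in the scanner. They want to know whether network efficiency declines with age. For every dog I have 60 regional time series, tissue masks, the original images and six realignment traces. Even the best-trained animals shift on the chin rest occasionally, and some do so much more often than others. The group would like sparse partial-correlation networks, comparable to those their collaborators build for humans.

My main decision is how to handle the global signal. It is tempting to give graphical lasso a 61st series and trust it to condition that signal away. In human data, that leaves motion dependence essentially untouched, while regression ahead of fitting reduces it. The penalty might suppress the added node's connections, but the mechanism is unknown. Sparse graphs of about 5–25% density are the exposed ones, and denser graphs show little dependence. The evidence is thin and comes from young adults, so I must check that it carries over to dogs.

1. I will regress out drift, white matter and cerebrospinal fluid signals, and 24 motion terms: the six traces, their values one frame earlier, and the squares of all twelve. I expect motion effects to survive, even if I censor bad frames.

2. I will calculate each dog's whole-brain mean g, fit x = a + b·g + e to every region, and use e as the graphical lasso input. A second branch will skip this regression, since it could distort differences between young and old animals.

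3. I will adjust each dog's penalty to reach common densities from about 2% to 50%. That makes the graphs comparable without making them free of motion.

4. For each density and branch, I will correlate efficiency with mean framewise displacement, converting rotations with a radius suited to dogs. I will then resample dogs with replacement, recompute both correlations on each draw, and form an interval for their difference. If anyone wants the 61st node tried, I will inspect whether it gains edges and whether regional edges change.

5. With the metrics computed, I will fit efficiency ~ age + mean displacement + mean connectivity, the last being each dog's average pairwise correlation. Adjusting here tends to work better than adjusting edges beforehand, and doing both offers no clear gain.

If older dogs move more, this model may remove some true aging effect. Any remaining association with motion could also be partly neural.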